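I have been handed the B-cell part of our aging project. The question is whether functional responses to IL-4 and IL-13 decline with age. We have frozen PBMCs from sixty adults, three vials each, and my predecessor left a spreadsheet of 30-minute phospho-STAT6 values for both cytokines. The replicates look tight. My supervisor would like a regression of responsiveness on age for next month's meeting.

I should measure next-day CD23 induction and make that the outcome of the regression, with phospho-STAT6 in a supporting role. People express differing amounts of IL-13Rα1-LOR1a, whose clipped cytoplasmic tail still allows STAT6 phosphorylation but drives many genes poorly and interferes with the intact receptor. The spreadsheet could thus show a flat age trend even if function changes. Tight replicates cannot protect me from that, and surface staining would count both receptor forms together.

First I'll try a few donors at several doses, starting from 20 ng/mL, and compare 24 with 48 hours. IL-4 especially needs this. If CD23 positivity nears the ceiling, I'll use less cytokine or switch to median CD23 fluorescence with background subtracted.

Then I'll thaw batches of mixed ages, isolate B cells by negative selection, and split each donor into medium, IL-4 and IL-13 wells. Unless the pilot says otherwise, I'll stain for viability, CD19 and CD23 at 24 hours.

For each cytokine, my outcome is the CD23-positive percentage of live B cells minus that in the medium well harvested with it. I mustn't subtract freshly isolated values, since they are highly variable and fall once cells are cultured.

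I'll also fix a separate aliquot at 30 minutes for phospho-STAT6 and plot the two readouts together. If both are low, I'll check cell quality. If only CD23 is low, I'll suspect a downstream defect and quantify both receptor transcripts by isoform-specific RT-qPCR. That RNA must come from the CD23 harvest, as the ratio moves in culture. I'll repeat the extremes from a second vial before fitting against age.

The donor evidence behind this is slim and concerns IL-13. IL-4 can bypass IL-13Rα1 through the common gamma chain receptor, so its readouts may agree better, which my plot will test. Whatever the slope, I won't draw conclusions about allergy or IgE secretion.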